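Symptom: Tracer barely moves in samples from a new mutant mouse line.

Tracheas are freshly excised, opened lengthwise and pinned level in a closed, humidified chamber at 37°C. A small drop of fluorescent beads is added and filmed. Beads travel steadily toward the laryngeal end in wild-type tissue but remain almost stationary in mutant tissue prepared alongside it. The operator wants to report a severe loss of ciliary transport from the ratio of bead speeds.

**Assessment:** Tracer movement can misrepresent cilia when it is recorded in a breathing animal. Exhaled air then pushes mucus along and can conceal most of a complete ciliary defect. These tracheas are isolated in a closed chamber, with no breaths passing over them. Directed bead movement therefore reflects ciliary transport, and the ordinary comparison is appropriate.

**Action:** Track beads over the same interval and region in each trachea, including those that remain still. Divide displacement toward the larynx by elapsed time, and average within each mouse. Report 100 × mean mutant speed/mean wild-type speed, treating the mouse as the replicate. No airflow correction or redesign is needed.

**Routine checks:** Transport results vary between laboratories, so compare the wild-type speeds with your usual range. Confirm that the mutant tissue was moist and undamaged and that the finding repeats across animals.

**Reporting:** Go ahead and describe a severe loss of cilia-driven transport in the trachea. Keep the claim to that tissue, since the assay does not measure distal airways or total clearance in life.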